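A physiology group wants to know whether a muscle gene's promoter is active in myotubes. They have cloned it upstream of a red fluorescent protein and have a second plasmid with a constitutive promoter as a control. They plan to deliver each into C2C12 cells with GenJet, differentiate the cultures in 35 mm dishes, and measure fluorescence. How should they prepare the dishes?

A quick run with the manufacturer's suspension protocol could make a good promoter look weak. Myotube fluorescence requires both plasmid uptake and fusion, and cells transfected in suspension fuse poorly, leaving a few small, dim myotubes. Mature myotubes barely transfect, so the DNA must enter before fusion. Fusion needs close contact, so the cells should already be attached and crowded when it does.

It follows that you should transfect a myoblast monolayer at about 95% confluence. Let 2 µg plasmid and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes. Replace the culture medium with another 200 µL of serum-free DMEM and drip in the complexes, which keeps them concentrated while covering the cells. After 20 minutes at 37°C, add 2 mL growth medium. About 3.5 hours later, rinse and switch to differentiation medium containing 2% horse serum and 1 µM insulin, renewed daily.

Evidence for this schedule is limited to a myosin fragment, so follow your reporter over time and confirm fusion in brightfield before judging the promoter.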